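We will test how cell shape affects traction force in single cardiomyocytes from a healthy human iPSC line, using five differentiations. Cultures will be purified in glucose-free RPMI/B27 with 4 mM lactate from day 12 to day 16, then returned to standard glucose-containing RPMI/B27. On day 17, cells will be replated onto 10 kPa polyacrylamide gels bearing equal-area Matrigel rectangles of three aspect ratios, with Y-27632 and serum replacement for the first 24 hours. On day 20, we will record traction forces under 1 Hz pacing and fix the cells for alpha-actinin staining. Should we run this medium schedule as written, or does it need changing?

The main thing we need to know is whether this schedule could create an apparent shape effect, or erase a real one. Lingering metabolic stress is the first candidate. Four days in glucose-free medium with 4 mM lactate is an ordinary selection, though, and the cells get a day of glucose before dissociation and four days before recording. With a healthy line, we have no particular reason to expect poor recovery, and all three shapes draw on the same selected population.

Could selection instead be too weak, leaving noncardiomyocytes that dilute the force measurements? B27 supplies some alternative substrates, so purity need not be perfect. But we are measuring individual cells that respond to pacing and then staining for alpha-actinin. A surviving stromal cell would cost us an occupied pattern without passing as a beating cardiomyocyte.

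Y-27632 is the most direct rival, because ROCK inhibition lowers cytoskeletal tension and alters spreading, which could flatten differences between shapes. Here it comes out on day 18, leaving about 48 hours for a reversible inhibitor to wear off. The serum replacement leaves at the same time. Dropping either would risk survival and attachment for little gain on day 20.

That leaves youth and time on the pattern. Day 20 cells will be immature and their forces modest, but three days is generally enough to spread and align myofibrils on patterned 10 kPa gels. Age limits how far we extrapolate to adult muscle without undermining the comparison. Equal areas and common pacing address size and rate, while five differentiations let us see whether the effect holds across batches.

We should run the medium schedule as written. I am fairly confident that the recovery from lactate selection and the two days without Y-27632 are sufficient for a fair comparison of the three shapes.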